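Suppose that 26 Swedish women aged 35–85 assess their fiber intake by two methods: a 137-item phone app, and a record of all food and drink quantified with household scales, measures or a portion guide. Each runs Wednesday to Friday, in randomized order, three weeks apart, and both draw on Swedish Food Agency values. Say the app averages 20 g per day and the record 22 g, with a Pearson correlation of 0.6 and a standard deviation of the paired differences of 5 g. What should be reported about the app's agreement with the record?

I'll start with the paired differences, because correlation describes how well the methods track each other, while agreement concerns how far apart their values are. The app reads 2 g per day lower, about 9% of the record mean. The standard error is 5 divided by the square root of 26, or 0.98 g, giving a 95% confidence interval of about −4.0 to 0.0 g. The limits of agreement are −2 plus or minus 1.96 times 5, or about −12 to +8 g.

My first concern is that the methods cover different days, so real changes in eating contribute to that spread. If daily intake varies within a woman by roughly 5 g as a standard deviation, two three-day means would differ with a standard deviation of about 4 g even with perfect recording. That could be much of the observed 5 g, so I can't assign all the disagreement to the app. It shouldn't bias the mean difference, though, given matched weekdays and randomized order.

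I also wonder about shared errors. Both methods rely on self-report and the same food values, so both could miss true intake in the same direction. That limits claims about accuracy, but it doesn't undermine a comparison with the record, and the common database removes an irrelevant source of disagreement.

I would report that the app averaged 2 g per day less than the record (95% confidence interval about 0 to 4 g less), with moderate correlation (r = 0.6, interval about 0.3 to 0.8) and limits of agreement of about −12 to +8 g. I'd include a Bland–Altman plot to show whether differences change with intake, and note that the limits include day-to-day variation. The app gives a reasonably close group mean and a moderate ranking of women, but its three-day values are not interchangeable with the record for an individual.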